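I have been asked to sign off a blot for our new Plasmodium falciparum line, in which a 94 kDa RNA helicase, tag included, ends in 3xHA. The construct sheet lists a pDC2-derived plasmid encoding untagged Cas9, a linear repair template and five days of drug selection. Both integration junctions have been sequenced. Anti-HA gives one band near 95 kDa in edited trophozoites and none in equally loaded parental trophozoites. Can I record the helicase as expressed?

What else in these cells could carry HA? Many pDC2-type plasmids encode 3xHA-Cas9, which can outlast selection and give bands near 168 and 95 kDa. The parent would lack both, so with such a plasmid I would need a Cas9-expressing control before assigning this band.

Our Cas9 is untagged, however, so anti-HA cannot detect it or its fragments even if it persists. The stage-matched parent is the right control. The junctions are correct, the size fits and the parental lane is blank. I will record the helicase as expressed.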